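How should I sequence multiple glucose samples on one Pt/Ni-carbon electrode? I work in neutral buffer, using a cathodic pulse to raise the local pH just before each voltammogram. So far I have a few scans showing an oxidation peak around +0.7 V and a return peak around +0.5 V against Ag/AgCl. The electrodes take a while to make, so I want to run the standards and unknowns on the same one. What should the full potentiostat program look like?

The peaks you describe belong to nickel, which tells you that NiOOH is oxidizing your glucose while platinum mostly makes hydroxide. Your program therefore needs a cleaning step suited to nickel. Without one, the response fades with use and later unknowns read low.

The working explanation is that the product, gluconolactone, hydrolyzes to gluconate. This anion binds oxidized nickel and lets go at mildly negative potentials. People often reach for a positive potential because that clears poisoned platinum, but here even resting at 0 or +0.2 V harms reusability. The strong cathodic pulse is no substitute either, perhaps because it makes the adsorbed product react further.

Program this loop with the stirrer off:

1. Apply −0.9 V for 20 s.
2. Go straight into a scan from 0 to +0.8 V and back, initially at 50 mV/s.
3. **Stay in that solution and apply −0.2 V for 60 s.** This is the cleaning step, and it must precede the next pulse.
4. Exchange the solution.

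Begin with five loops in fresh buffer, during which the background should fall and the peaks should sharpen. Then run standards and plot R = |anodic current near +0.7 V / cathodic current near +0.5 V|. Because glucose uses up NiOOH, the return peak continues to shrink after the forward peak levels off. R can therefore stay linear to a few millimolar, at the price of a severalfold higher detection limit. Establish your own range. If your unknowns are serum, dilute them fivefold in buffer, since neat serum reads far too low.

The cleaning potential and time have not been fully optimized. Give separate electrodes repeated runs of your highest standard, one without cleaning and others with holds around −0.2 V, and adopt the steadiest. Inspect both raw currents, since R can look stable while active sites disappear. Finish by confirming that blanks return to baseline and spikes are recovered.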